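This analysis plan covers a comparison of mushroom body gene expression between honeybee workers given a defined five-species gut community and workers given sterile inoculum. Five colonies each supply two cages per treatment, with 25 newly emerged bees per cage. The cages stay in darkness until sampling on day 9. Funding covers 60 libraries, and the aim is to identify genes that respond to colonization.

Brain selection will wait until behavioral state is known. Equal age leaves a variable mixture of nurse-like and forager-like bees, whose expression differences can far outnumber those from colonization.

1. We will randomly sample ten bees per cage and collect reference nurses and pollen foragers from each colony.
2. We will record body and gut weights, grade hypopharyngeal glands blind from 1 to 5, and keep unwashed, gutted carcasses at −80°C.
3. Ten-minute hexane extracts will undergo GC–MS, with treatments balanced across runs. Each hydrocarbon peak will be divided by total hydrocarbon area.
4. Ward clustering on Euclidean distances will define states, labeled by the references and checked against glands and weights.
5. A binomial mixed model of all sampled caged bees will test whether colonization alters state. If it does, selection will be random. Otherwise, treatments will contribute matching state proportions.
6. We will model expression on treatment, state and batch, with random effects for cage within colony.

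The gain from adjustment is inferred rather than tested, so we will also report unadjusted results.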